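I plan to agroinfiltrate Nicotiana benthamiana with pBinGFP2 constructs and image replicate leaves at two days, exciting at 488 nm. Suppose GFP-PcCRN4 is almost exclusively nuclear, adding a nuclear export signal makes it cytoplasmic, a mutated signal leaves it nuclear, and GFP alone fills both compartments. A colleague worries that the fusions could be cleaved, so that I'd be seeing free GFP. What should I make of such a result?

Fluorescence reports where the GFP is, whether or not anything remains attached to it. Free GFP is about 27 kDa, has no targeting signal and passes through nuclear pores by diffusion, so it appears in both the nucleus and the thin layer of cytoplasm around the vacuole. It also resists proteolysis well and can outlast a fusion partner, which is why your colleague's question is a sensible one.

For cleavage to explain your images, though, released GFP would have to supply most of the signal, and the fusions would then resemble your GFP-only control. They don't. GFP-PcCRN4 is almost exclusively nuclear, and free GFP cannot confine itself there. A large cleaved pool would show up as fluorescence in the cell periphery and cytoplasmic strands. Likewise, free GFP would keep entering the nucleus in leaves expressing the export construct, so the emptying of the nucleus shows that the fluorophore is still linked to the export signal.

The mutated signal completes the argument. That construct differs from the exported one by only a few residues, yet it remains nuclear, so adding a peptide does not in itself release GFP or disrupt targeting. Cleavage would tend to make all the constructs look alike, whereas yours differ exactly as their targeting signals predict. An anti-GFP immunoblot might reveal a minor free GFP band, as is common in leaf extracts, but that would not alter this interpretation.

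You can take the result at face value. PcCRN4 directs the fusion to the nucleus in N. benthamiana cells, a functional export signal shifts it to the cytoplasm, and that shift depends on the signal's export activity. The exported and mutated versions give you a well-matched pair for asking whether the effector needs to accumulate in the nucleus to act.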